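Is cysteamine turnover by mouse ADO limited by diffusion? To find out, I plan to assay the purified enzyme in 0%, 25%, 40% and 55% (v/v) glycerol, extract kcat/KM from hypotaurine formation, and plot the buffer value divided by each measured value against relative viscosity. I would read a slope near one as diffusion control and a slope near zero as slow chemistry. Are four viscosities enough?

More points will not rescue that plot, because glycerol activates this reaction. Expect efficiency to rise about twofold at 25%, fivefold at 40% and sevenfold at 55%, where saturated turnover is also about 2.5-fold higher. Your slope will be negative, and any slowing from diffusion will be buried in the activation. Glycerol might lodge near the iron and favor productive cysteamine binding, or it might act through the solvent to hold the protein in a form ready to bind.

Sucrose, PEG-200 and bovine serum albumin all inhibit, but inhibition by an additive does not by itself prove diffusion control.

Start with triplicate initial rates at 0%, your normal working percentage and 55%, in 20 mM HEPES and 50 mM NaCl at pH 8 and 25 °C. Include enzyme-free blanks, prepare hypotaurine standards in matching glycerol, and count what the protein stock contributes. Then run your full series and report it as the glycerol dependence of activity, without using its slope to decide the diffusion question.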